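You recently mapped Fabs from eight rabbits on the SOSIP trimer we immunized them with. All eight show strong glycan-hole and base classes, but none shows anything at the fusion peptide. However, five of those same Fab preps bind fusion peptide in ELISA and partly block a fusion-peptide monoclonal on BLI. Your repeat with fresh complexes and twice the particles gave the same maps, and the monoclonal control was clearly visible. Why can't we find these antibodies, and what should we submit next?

Most likely the antibodies are real but hard to see on the immunogen. A matched trimer can miss subdominant fusion-peptide responses that a related heterologous trimer reveals, possibly because strain-specific Fabs drop away while conserved sites remain. The visible control shows that the site is intact, and more particles are unlikely to help.

First submit 0.5 to 1 mg of Fab from each rabbit, for overnight complexing with 15 µg of a stable heterologous SOSIP. Choose one that shares the fusion-peptide sequence, binds your sera in ELISA and ideally lacks that glycan hole. Combine the epitopes from both maps. This may not recover them, so report negatives as "not detected with these probes."

The Fabs may also fall off before we image them. Fabs that bind free fusion peptide well can bind weakly on SOSIP, where it is partly buried and flanked by glycans. They could compete at BLI concentrations yet dissociate during SEC and dilution.

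Alternatively, the blocking may be indirect, with base or glycan-hole Fabs obstructing the monoclonal while the ELISA detects antibodies that only recognize free peptide. The Fabs, especially base binders, may also break trimers apart, which we can check in the SEC traces and 2D classes.

If the second probe shows nothing new, deplete one or two positive preps on immobilized fusion peptide, alongside a scrambled-peptide control, and repeat the BLI. If blocking drops, the peptide binders do engage the trimer. If it persists despite loss of the ELISA signal, neighboring Fabs are probably responsible.

If it drops, submit peptide-enriched Fab from your best two rabbits, ideally 50 to 100 µg each, neutralized immediately after elution. Pool bleeds if necessary, and include the flow-through and one ELISA-negative prep. We would stain without SEC, and try light glutaraldehyde crosslinking in parallel. Should that fail, monoclonals from B cells sorted on both peptide and trimer are the surest route.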